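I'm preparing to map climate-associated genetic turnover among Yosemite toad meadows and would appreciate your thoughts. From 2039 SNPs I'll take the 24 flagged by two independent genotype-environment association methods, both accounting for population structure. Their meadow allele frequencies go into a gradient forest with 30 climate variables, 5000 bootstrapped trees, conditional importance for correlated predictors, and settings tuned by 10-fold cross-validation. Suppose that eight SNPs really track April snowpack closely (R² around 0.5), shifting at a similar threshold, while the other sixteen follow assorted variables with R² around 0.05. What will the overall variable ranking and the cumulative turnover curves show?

April snowpack should rank first by a clear margin. Its cumulative turnover curve should rise steeply at the shared threshold and be fairly flat on either side, while most other variables give low, shallow curves.

Gradient forest weights each SNP's contribution by its R². Your eight strong SNPs supply about 8 × 0.5 = 4.0 units, and the sixteen weak ones about 16 × 0.05 = 0.8. The strong group therefore carries roughly 83% of the explained variation, with the remainder scattered among assorted predictors. Because those eight shift at a similar snowpack value, their split importances accumulate in one narrow interval, producing the step.

Could correlated climate variables take the credit? Close proxies will capture some splits and may show smaller steps, so snowpack's own share will probably be below 83%. Displacing it would require a near duplicate, however, since you stipulate that snowpack is what these SNPs track, and conditional importance limits the credit given to proxies.

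Your map should show its sharpest turnover between meadows on opposite sides of that snowpack threshold.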